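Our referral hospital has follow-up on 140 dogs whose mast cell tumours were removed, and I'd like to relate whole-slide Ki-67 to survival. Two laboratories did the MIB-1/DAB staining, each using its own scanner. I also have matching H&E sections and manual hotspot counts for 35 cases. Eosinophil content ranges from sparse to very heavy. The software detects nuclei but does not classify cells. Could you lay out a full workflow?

Make strongly positive nuclei per mm² your primary measure. Although you might expect eosinophils to dilute the score, granulocytes often stain weakly and nonspecifically, and reactive stroma labels too. Whenever these cells register positive more frequently than tumour cells, the percentage rises. Dividing all positives by area still counts them.

1. Draw around each entire tumour, cutting out ulcerated tissue, adnexa, large vessels and lymphoid aggregates.
2. Use the H&E to rate inflammatory cells against tumour cells: negligible is under 1%, mild is 1–10% and marked is over 10%.
3. Take mean DAB from the centre of every nucleus, which limits edge and background signal.
4. Assign provisional classes. Where 0 is darkest and 255 lightest, strong is below 70, moderate is 70–120, weak is 120–170 and negative is above 170. With OD = log10(255/value), strong is above roughly 0.56. Check which scale your program uses.
5. Spend most of your time refining these limits on heavily inflamed cases. Recognisable granulocytes must land outside the strong class, with clearly labelled tumour nuclei still inside. Compare the two laboratories' intensities before locking anything. If granulocytes show no colour, dilution is the expected effect and the strong class helps less.
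6. Divide each strong count by its tumour area in mm². Export percent positive and all class totals as well, since the strong class leaves out paler proliferating cells.
7. Review overlays where granulocytes are dense, and see how well the scores track your 35 manual counts.
8. Flag markedly inflamed tumours as unreliable, and fit the survival analysis both with and without them.

In your report, explain that strong staining probably enriches for tumour cells, but that confirmation needs double labelling, such as KIT with Ki-67. Present the survival findings as exploratory, and do not borrow manual hotspot cutoffs for these whole-section values.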